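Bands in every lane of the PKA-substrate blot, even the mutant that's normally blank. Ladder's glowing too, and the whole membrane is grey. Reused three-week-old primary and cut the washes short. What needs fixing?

The short washes are the likeliest cause, with the old primary a close second. A glowing ladder and grey membrane point to nonspecific antibody binding, so don't read anything into the mutant lane yet.

1. Wash this membrane in plenty of fresh TBST with 0.1% Tween, four times for ten minutes, then add fresh ECL and image again. If the background clears and the mutant goes blank, washing was the problem.
2. Discard the reused primary, since antibody stored in blocker can deteriorate or grow microbes. Make it fresh at the datasheet dilution, typically 1:1,000 in 5% BSA/TBST, and incubate overnight at 4°C.
3. Check the secondary, because too much gives the same picture. Around 1:5,000 to 1:10,000 for an hour usually works. A spare blocked strip given secondary alone will show whether it's responsible.
4. On the repeat, block for a full hour in fresh blocker, keep the membrane wet, and wash at least three times for ten minutes after each antibody. Drain excess ECL and start with short exposures, as auto-exposure on a weak blot exaggerates background.

If washing doesn't rescue it, run a new gel, since stripping often leaves background behind. Include a stimulated wild-type sample that has worked before. Should the mutant still show bands on an otherwise clean membrane, check for a sample mix-up or spillover between lanes.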